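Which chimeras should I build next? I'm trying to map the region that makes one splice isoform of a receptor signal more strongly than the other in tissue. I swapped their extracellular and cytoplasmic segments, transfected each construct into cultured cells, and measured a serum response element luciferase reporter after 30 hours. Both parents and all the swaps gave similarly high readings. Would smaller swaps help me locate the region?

Smaller swaps won't help until your assay can separate the two parents. Uniformly high readings suggest that all the constructs may have hit the system's maximum. Even receptors several steps removed from transcription can converge within a day, erasing differences of about threefold.

Take just the parents and a neutral plasmid first. Use 100 ng of each with 100 ng of reporter in separate wells of a 24-well plate, and make lysates roughly 9 hours after applying the DNA mix. If you can, also test doubling doses from about 6 ng up to the plateau at 24 hours, leaving reporter and total DNA unchanged.

Within each condition, normalize to the neutral wells and divide one isoform's induction by the other's. Pick a setting where both are plainly active, both would rise with more time or plasmid, and an immunoblot shows equal amounts. The best hour is uncertain and varies among cell lines, so wait slightly longer if induction is faint.

If the parents separate, rerun your existing chimeras at that setting and subdivide whichever segment carries the higher activity.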